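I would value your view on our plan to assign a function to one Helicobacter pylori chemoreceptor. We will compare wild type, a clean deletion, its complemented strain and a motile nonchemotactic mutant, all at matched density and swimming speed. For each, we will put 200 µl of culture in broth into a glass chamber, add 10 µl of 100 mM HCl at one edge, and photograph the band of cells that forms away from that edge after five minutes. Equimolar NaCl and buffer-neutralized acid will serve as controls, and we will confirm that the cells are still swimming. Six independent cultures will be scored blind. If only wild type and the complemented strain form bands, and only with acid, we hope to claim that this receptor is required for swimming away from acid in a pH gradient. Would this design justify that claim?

Your controls dispose of several ways to get a misleading band. Acid can precipitate broth proteins or immobilize cells, but either effect should also appear with the nonchemotactic mutant. Salt and neutralized acid cover chloride and the disturbance of adding liquid. Complementation makes a secondary mutation unlikely, and matched speeds rule out a simple swimming defect. Your predicted result would tie band formation convincingly to this receptor.

The harder step is interpreting the deletion's missing band. Would cells that swim away from acid necessarily form one? A visible band requires many cells to accumulate in a narrow zone at the moment you take the photograph. That depends on their sensitivity, adaptation and reversal frequency, and on whatever keeps them from dispersing on the far side. In a broth culture, the cells also consume oxygen and alter their chemical surroundings, so other gradients may help shape a band that acid initiates.

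This matters because H. pylori has several chemoreceptors feeding one signaling pathway. If another also detects acid, your deletion could still retreat, but more slowly or over a broader region, leaving no band at five minutes. Alternatively, your receptor might sense a second cue that concentrates the retreating cells. In either case, complementation would restore the band and all six cultures could agree perfectly. You would then call the receptor necessary for a behavior that continues without it. Confirming motility would not expose the mistake, because it says nothing about direction.

I cannot tell you that the deletion will still avoid acid, but the possibility is substantial, and this design would justify only the claim that the receptor is required for acid-induced band formation under these conditions. For the stronger claim, film the same four strains at low density near an acid-filled micropipette, using a pH indicator to verify the gradient. Make that claim only if the deletion loses its net movement away from the source, as the nonchemotactic mutant should, and complementation restores it.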